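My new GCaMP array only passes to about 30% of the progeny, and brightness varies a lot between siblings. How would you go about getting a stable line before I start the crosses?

I'd integrate it, since that transmission and variability are normal for an extrachromosomal array. Allow six to eight weeks.

1. Confirm that the sensor responds, and freeze the line.
2. Irradiate about 100 transgenic L4s on an unseeded plate, lid off, at 254 nm and roughly 300 J/m², then recover them on food.
3. Single 200 to 300 fluorescent F1s, keeping plates with about 75% or more fluorescent progeny.
4. Single six to eight F2s from each, and look for 100% transmission.
5. Outcross two or three independent lines four to six times, then recheck responses and behavior. Favor moderate brightness, since excess GCaMP buffers calcium.

Single-copy insertion by CRISPR or MosSCI is better if your crosses need a known locus, but it's often much dimmer.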